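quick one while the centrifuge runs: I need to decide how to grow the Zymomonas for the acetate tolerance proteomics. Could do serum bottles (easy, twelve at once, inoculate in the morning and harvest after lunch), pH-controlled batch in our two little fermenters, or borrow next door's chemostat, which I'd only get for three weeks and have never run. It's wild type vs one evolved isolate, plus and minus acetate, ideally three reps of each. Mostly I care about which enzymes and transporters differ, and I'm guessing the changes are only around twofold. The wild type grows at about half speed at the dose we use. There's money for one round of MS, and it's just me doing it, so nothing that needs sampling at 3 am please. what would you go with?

I'd go with the serum bottles, but grow the cells in their final conditions beforehand. Morning to after lunch is only one or two doublings for the inhibited wild type, so a quarter to half of its protein would come from the inoculum, enough to blur a twofold change.

Give each replicate its own colony and an overnight with or without acetate, diluted so it's still exponential in the morning. Transfer into matching warm medium at OD600 about 0.05 to 0.1 and harvest at about 0.4 to 0.5, aiming for at least six doublings in that condition overall. Harvest by OD, which means starting the slow bottles first and expecting a late afternoon. Spin cold, wash once and freeze.

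Do one rehearsal to get the timings and check the final pH, since acetate toxicity depends on the undissociated acid. Stay at the pH where you established the dose (50 to 100 mM MES works at 5.5 to 6.5), match the added sodium or potassium in the controls, and vent the CO2. If pH drifts more than about 0.2 units despite buffering and an earlier harvest, switch to the fermenters and accept six paired runs.

The catch with any batch design is that some differences will reflect growth rate. A chemostat removes that, but twelve independent steady states in three weeks isn't realistic for a first attempt alone. Test the strain by acetate interaction, look at the unstressed strain comparison for constitutive changes, and treat ribosomal and general stress hits cautiously.

If the money stretches, add a fourth replicate. Ask the core for DIA in one randomized batch, with SDS lysis and S-Trap or SP3 cleanup, because a soluble extract would lose many of your transporters.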